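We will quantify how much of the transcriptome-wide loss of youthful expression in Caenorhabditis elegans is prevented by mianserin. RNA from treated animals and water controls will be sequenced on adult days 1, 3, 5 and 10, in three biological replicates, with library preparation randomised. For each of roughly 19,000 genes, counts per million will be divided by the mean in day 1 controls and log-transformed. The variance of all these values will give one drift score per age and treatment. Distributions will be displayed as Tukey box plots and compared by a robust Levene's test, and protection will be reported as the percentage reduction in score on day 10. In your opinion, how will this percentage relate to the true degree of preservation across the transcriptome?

Variance weights each gene by its squared deviation, so it is worth asking whether a few extreme genes could set the score. Ageing to day 10 shifts thousands of worm transcripts. If the standard deviation is roughly one log2 unit, the squared deviations across 19,000 genes sum to about 19,000. Twenty genes changing a hundredfold would contribute about 900, or 5% of that, so even their complete rescue would barely register as protection. A large reduction needs changes in hundreds or thousands of genes.

The design also shows breadth directly. The boxes span the middle half of the genes and would not narrow if only outliers were rescued, and the robust Levene's test is much less sensitive to the tails than the variance is. Both groups share one reference, and randomised library preparation guards against batch bias.

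The percentage should therefore be a fair estimate of transcriptome-wide preservation, on the variance scale. A 40% reduction would mean that about 40% of the day 10 drift-variance was prevented.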